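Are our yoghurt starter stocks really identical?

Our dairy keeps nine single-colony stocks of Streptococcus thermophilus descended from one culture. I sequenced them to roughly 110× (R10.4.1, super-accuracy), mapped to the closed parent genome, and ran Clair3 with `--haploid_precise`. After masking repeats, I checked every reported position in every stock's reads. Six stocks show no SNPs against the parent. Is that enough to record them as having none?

Not yet, because your check only visits positions Clair3 reported. It can mistake a real SNP for a heterozygous call, which your setting throws away. If that happened in every stock carrying the SNP, you never looked there. Simply letting heterozygous calls through would give you many more false SNPs than recovered ones.

Call your existing alignments with BCFtools too. Give each caller its own quality threshold, based on its scores, and try 0.8 as the minimum allele frequency. Combine all surviving positions and count bases there in all nine stocks. Accept a base when it clearly dominates both strands, and otherwise write N. Where the callers disagree, rerun Clair3 without the haploid flag, reinstating only calls backed by BCFtools and the counts.

Also unmask repeats where reads map uniquely at ordinary depth, as long reads can reveal changes there.

This behaviour is documented in a few Enterobacterales with one Clair3 version. For your species, compare mapping and polished assemblies with Illumina results on a few stocks, since either approach could do better.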